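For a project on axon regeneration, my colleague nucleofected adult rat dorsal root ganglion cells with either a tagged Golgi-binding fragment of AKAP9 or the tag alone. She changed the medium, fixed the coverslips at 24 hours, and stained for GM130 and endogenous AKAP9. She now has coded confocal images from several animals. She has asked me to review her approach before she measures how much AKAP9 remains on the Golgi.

A hasty review would wrongly discard these images because the fragment harms neurons. That harm matters in regrowth movies lasting days, where dying cells mimic blocked initiation and marked CRISPR knockout is the better tool. Her coverslips were fixed at 24 hours, within the fragment's useful period, when knockout might not yet have depleted the protein. Her approach is sound. She should measure AKAP9 intensity within the GM130 outline of tagged neurons, average by animal, and compare with the tag-only group, keeping her conclusion to that time point.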